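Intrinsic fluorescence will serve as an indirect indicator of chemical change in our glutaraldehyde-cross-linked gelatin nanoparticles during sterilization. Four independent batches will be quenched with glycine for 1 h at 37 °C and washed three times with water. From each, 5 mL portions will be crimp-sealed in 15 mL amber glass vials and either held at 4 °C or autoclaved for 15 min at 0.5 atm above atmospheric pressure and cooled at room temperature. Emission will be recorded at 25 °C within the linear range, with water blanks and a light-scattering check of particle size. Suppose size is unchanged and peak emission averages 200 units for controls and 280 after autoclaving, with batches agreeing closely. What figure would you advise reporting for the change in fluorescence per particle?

Glutaraldehyde reacts with amino groups in gelatin to form cross-links, some of which are conjugated and fluorescent. Heating can drive further reactions in these structures and alter their emission. Within the linear range, the blank-corrected signal is proportional to particle concentration multiplied by brightness per particle, so comparing brightness requires the concentration to stay the same.

Could water loss in the autoclave have concentrated the suspension? To raise the signal from 200 to 280, each 5 mL portion would have to shrink to about 3.6 mL, losing roughly 1.4 mL. These vials are crimp-sealed, however. At the roughly 111 °C reached in this cycle, saturating the 10 mL headspace takes only about 9 mg of water. That is around 0.2% of the sample, and it condenses again on cooling. Evaporation therefore cannot account for the increase.

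The comparison is otherwise well matched. Treated and control portions come from the same quenched, washed batches and are read at the same temperature. Unchanged size argues against aggregation or substantial breakup, and close agreement across four independent batches supports a reproducible effect.

I would report a 40% increase in fluorescence per particle, calculated as (280 − 200)/200, or 1.4 times the control value. Give it with the standard deviation of the four paired batch ratios, and describe it as indirect evidence of chemical change during autoclaving.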